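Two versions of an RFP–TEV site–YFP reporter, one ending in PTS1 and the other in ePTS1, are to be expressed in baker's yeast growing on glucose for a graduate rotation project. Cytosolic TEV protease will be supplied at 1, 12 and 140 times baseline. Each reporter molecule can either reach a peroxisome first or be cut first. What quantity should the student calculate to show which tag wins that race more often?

The usual choice is intact protein on a western blot, but that shows no difference between these tags, while imaging reveals roughly a tenfold gap at high protease.

Work from location instead. RFP cut off first stays cytosolic, and RFP imported first is peroxisomal. If a fraction f occupies the peroxisomal volume share v, the imaged peroxisome-to-cytosol brightness ratio is B = (f/v)/[(1 − f)/(1 − v)]. Rearranging gives the estimate f = Bv/(Bv + 1 − v), with v ≈ 0.0085. For shared v, f rises with B, so image both strains at 140 times baseline and pick the larger B.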